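Cold storage solution is meant to keep human lung slices usable for later experiments. After several weeks, slices stored with iron chelators recover less metabolism than those without, possibly through iron depletion. Live/dead staining looks alike in both.

Algae kept long in darkness can retain a healthy fluorescence ratio with no measurable photosynthetic electron flow. The ratio describes the potential of whatever machinery still fluoresces, without making it work under sustained light. Both tests ask less than the real task does.

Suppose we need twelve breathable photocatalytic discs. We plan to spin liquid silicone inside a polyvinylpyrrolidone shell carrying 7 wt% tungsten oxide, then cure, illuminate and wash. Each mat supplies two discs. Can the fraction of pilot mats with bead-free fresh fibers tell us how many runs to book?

This yield also counts an easy early pass as final success, so it risks booking too few runs. The cases match in logic, though not in mechanism.

| Case | Reassuring sign | Real requirement |
|---|---|---|
| Lung | Live staining | Metabolism |
| Algae | Normal ratio | Electron flow |
| Mat | Shell-supported fibers | Airflow after washing |

Shell-loaded ZnO can turn good-looking silicone fibers into a nearly airtight film, even with about 1 wt% retained. If tungsten oxide does likewise, extra runs won't help. Pilot it beside particle-free controls and the route that works for ZnO: cure plain fibers for 24 hours at 100 °C, rinse three times in ethanol, then graft particles under 365 nm light for two hours. Book runs from the fraction of finished mats that pass air adequately, allowing for perhaps half of even the controls to miss specification.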